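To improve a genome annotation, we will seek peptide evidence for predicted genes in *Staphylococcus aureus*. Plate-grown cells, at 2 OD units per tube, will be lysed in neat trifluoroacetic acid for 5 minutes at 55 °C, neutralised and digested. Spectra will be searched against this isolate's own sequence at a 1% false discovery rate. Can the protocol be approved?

Mismatches with a reference strain are no concern, since the database comes from the same isolate.

The weaker point is trusting a dissolved reagent to act throughout an intact, densely built structure, whose protected parts may escape treatment. When bacterial envelope complexes are purified, for instance, lysozyme added to whole cells probably leaves inaccessible wall behind even though the cells lyse.

Here the wall may limit the acid, leaving expressed genes without support. That mechanism is unproven, but expect about two-thirds fewer peptides than with bead-beating. Neither total killing nor normal protein yield exposes the deficit, so lysis must be assessed by identifications in *S. aureus* itself. Please revise as follows.

1. Heat each pellet in 500 µL of 2% SDS for 10 minutes at 95 °C.
2. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between them.
3. Clarify, clean up 20 µg on magnetic SP3 beads, and digest.
4. Reinstate acid only if it gives comparable peptide counts in split-culture triplicates, with equal loads and match-between-runs disabled.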